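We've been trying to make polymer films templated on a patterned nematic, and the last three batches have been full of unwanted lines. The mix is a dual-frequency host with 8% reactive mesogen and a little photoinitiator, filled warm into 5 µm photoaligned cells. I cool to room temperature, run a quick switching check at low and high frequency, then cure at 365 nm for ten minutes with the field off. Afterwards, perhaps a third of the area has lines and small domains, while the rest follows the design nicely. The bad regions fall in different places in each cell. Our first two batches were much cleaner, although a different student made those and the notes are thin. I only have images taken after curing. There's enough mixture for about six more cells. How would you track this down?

My first suspect is the switching check. Low then high frequency can leave reverse tilt domains and metastable disclinations in a patterned cell, and curing then locks them in. Their changing positions argue against a fault in the pattern. Next come defects trapped by filling or fast cooling, then premature polymerization or separation of the mesogen.

Use one cell to find when the lines appear. With a red or amber filter in the microscope, photograph the same areas after cooling, after switching, 30 minutes later and after curing. Ask the earlier student whether they did the check, and how they cooled.

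If switching creates the lines, drop it or test a separate cell. Low frequency alone may not erase them. If you must switch, finish with a slow sweep down through the crossover frequency at about 8 Vrms, where director fluctuations can break up lines, then hold below crossover and switch off. This may not work with mesogen present, so inspect at zero field.

If the lines are there after cooling, fill fully isotropic and cool at about 0.5 °C per minute through the transition. Before curing, you can retry on the same cell by briefly heating just above clearing. Lines that return in the same places suggest poor photoalignment, so check the dose and humidity, while crystals or specks of gel call for fresh mixture. If lines appear only during curing, check for lamp heating and filter out short UV, and remember that 365 nm can rewrite azo alignment.

Make the next two cells with slow cooling and no switching, curing only once they look clean. That leaves three for confirming the fix.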